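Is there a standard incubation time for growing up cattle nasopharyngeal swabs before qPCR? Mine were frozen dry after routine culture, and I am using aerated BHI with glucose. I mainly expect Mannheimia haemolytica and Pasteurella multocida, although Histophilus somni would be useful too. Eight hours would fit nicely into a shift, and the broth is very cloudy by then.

Plan on roughly 14 hours, then verify it. Eight may suit M. haemolytica, but P. multocida and H. somni tend to peak hours later. Cloudiness will not reveal this, and neither will total 16S, which flattens at around 10 hours, because both mostly report whatever dominates the tube.

Do keep H. somni on your panel. The manuals call for CO₂ and supplements, yet it can increase from frozen swabs in the broth you describe.

To find your own time, pick swabs that were positive and negative by culture for each target. Give each 14 mL of BHI with 1% glucose, an air-permeable seal and vigorous stirring at 35°C. Spin down 1 mL initially, then every second hour from 8 until 16 or later. Run 16S and species assays on equal amounts of DNA.

Most importantly, draw separate curves for each species and culture status, as numerous negatives can mask a few rising positives. Use the joint high point of the positives, checking that it exceeds the negatives' signal. Do run this check, because the suggested timings come from sparse data.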